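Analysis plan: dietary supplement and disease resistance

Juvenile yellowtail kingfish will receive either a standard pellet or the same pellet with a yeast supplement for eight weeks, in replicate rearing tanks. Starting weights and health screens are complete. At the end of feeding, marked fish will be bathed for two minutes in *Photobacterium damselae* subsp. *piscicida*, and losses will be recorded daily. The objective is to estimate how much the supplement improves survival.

Deaths after a bath arise only when bacteria get inside the fish, and this organism seems to penetrate healthy kingfish skin poorly. Even 10⁷ CFU/mL is expected to give low, irregular mortality, which could conceal a dietary benefit.

Subject to ethical approval, a blinded operator will therefore anesthetize every fish and make one 1–2 mm tail cut immediately before immersion. Because support for this step is limited, a pilot three weeks earlier will check dose dependence in standard-diet fish at tenfold steps from 10⁴ to 10⁷ CFU/mL. It will use about 20 cut fish per dose in two tanks, alongside uncut fish. We will adopt the concentration giving 60–80% mortality.

Uninjured tankmates seldom become infected, so both diets will be equally represented in each observation tank. Cut, sterile-bathed fish in those tanks and on separate water will distinguish transmission from handling losses.

Moribund fish will be euthanized and counted as deaths, with kidney culture and PCR for confirmation. Relative percent survival will be 100 × (1 − supplemented mortality/standard-diet mortality). This estimate may miss benefits acting in skin or mucus.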